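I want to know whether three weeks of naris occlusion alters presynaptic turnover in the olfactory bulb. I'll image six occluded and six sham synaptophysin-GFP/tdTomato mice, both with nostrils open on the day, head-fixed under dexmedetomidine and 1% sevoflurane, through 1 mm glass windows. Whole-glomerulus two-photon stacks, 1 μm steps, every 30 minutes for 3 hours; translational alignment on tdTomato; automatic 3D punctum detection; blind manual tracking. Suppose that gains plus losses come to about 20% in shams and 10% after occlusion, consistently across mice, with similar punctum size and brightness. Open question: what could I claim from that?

The obvious reading is that three weeks of occlusion roughly halves presynaptic turnover.

Breathing or vessel pulsation could undo this if it shifted stable puncta in and out of detection, and did so much more in shams. That is unlikely here. Head fixation, anaesthesia and a small window keep movement slight, tdTomato alignment corrects drift, and whole-glomerulus stacks at 1 μm steps retain puncta that shift by a plane. Both groups are also imaged with open nostrils under the same anaesthetic, tracked blind, and have puncta of similar size and brightness, so they should suffer similar error rates. Any false events would then add to both figures, leaving the gap of 10 percentage points about the same and making the proportional reduction look smaller than it is.

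The obvious reading holds. With the mouse as the replicate, I could claim that three weeks of naris occlusion reduces turnover of labelled presynaptic terminals by about half, from roughly 20% to 10% over three hours of imaging under anaesthesia.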